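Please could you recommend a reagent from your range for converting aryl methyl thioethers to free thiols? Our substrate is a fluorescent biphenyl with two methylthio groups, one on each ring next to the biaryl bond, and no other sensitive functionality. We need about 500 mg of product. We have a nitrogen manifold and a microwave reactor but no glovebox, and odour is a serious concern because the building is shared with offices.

I would suggest 1-dodecanethiol with sodium tert-butoxide, which has far less odour than the volatile thiols and needs no glovebox. Please trial it on 50 mg first, because with your substitution pattern hot thiolate can expel one sulfur and give mainly the dibenzothiophene. How much this depends on the thiolate and temperature is uncertain, so keep the heating as mild and brief as possible.

1. Stir the thiol (6 equivalents) and base (5 equivalents) in dry, degassed DMF or NMP under nitrogen, then add the substrate to about 0.2 M.
2. Start at 120 °C, increasing towards 160 °C only as needed and while mass spectrometry shows no sulfur loss. For microwave heating, use NMP and check at 15 minute intervals.
3. Cool, dilute with degassed aqueous NaOH and wash with heptane. Acidify the aqueous layer and extract promptly, keeping every layer.
4. Confirm SH signals by NMR and both sulfurs by mass spectrometry, then scale up according to the trial yield. The dithiol is 28 mass units below your substrate, and the dibenzothiophene is 62 below.

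If a neutral product lacking one sulfur dominates, switch to sodium in liquid ammonia, which avoids the heat but can reduce extended aromatic fluorophores. If residual dodecanethiol is the only problem, try 2-(diethylamino)ethanethiol hydrochloride with twice the base, as it washes out in acid.

Ring closure may release methanethiol on acidification, so work in a fume hood and vent through an empty trap into alkaline bleach, keeping acidic waste away from the bleach. Store the dithiol cold under nitrogen, as it readily forms the cyclic disulfide.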